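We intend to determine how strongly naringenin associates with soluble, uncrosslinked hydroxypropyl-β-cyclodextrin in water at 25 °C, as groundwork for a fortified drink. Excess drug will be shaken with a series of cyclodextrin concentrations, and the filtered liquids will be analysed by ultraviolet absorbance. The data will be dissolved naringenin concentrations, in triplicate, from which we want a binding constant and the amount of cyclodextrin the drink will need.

The aqueous design will be used as proposed. A switch to ethanol is warranted when naringenin is being loaded into carbonate- or citrate-crosslinked nanosponges, where soaking and filtering gives a powder about ten times richer than freeze-drying the supernatant from water. Here the cyclodextrin is soluble and the quantity sought is binding in water. The complex stays in the liquid we analyse, and changing solvent would change the equilibrium we want to measure.

Samples, including a set without cyclodextrin, will be shaken in the dark until successive readings agree, with solid drug still present in every vial. Filtrates will be diluted and read against matched standards and blanks.

We will regress dissolved naringenin on total cyclodextrin, both in molar units. For a straight line with a slope below one, the apparent one-to-one binding constant will be calculated as K = slope / [S₀ × (1 − slope)], where S₀ is the solubility without cyclodextrin. We will then read from that line the cyclodextrin concentration that dissolves the target amount of naringenin and use it for the first drink formulation.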